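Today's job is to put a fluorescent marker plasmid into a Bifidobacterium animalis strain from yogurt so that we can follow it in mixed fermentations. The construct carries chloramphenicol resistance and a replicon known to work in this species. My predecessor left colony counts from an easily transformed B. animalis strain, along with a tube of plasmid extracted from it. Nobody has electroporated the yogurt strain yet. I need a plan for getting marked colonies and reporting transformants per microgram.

Colony counts depend on whether incoming DNA survives the recipient's restriction enzymes, and these differ even within a species. I cannot assume that the inherited tube is partly protected. Its methylation may miss the relevant sites and possibly create targets for enzymes that cut methylated DNA, making it worse than unmethylated plasmid.

The source is therefore my main decision. A restriction-deficient derivative of the yogurt strain with intact methylation would be best, potentially by a hundredfold or more. I have neither that nor evidence of a compatible donor. I will verify the construct in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli and purify it there, since ordinary cloning strains also methylate DNA.

As starting conditions, I will grow recipients anaerobically in MRS with cysteine and 0.2 M sucrose to OD600 0.3–0.4, chill them, wash twice in cold 10% glycerol and concentrate 75-fold. I will hold 100 µL on ice for 15 minutes with 0.5–1.5 µg of unmethylated plasmid, or 250 ng if I obtain matched plasmid. I will pulse for about 5 ms in a 1 mm cuvette, tuning from 1.5 kV. Cells then recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, followed by two to three days on 10 µg/mL chloramphenicol.

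Evidence on how often foreign methylation hurts is thin, so I will test equal amounts from each source in triplicate on one batch of yogurt-strain cells, with a no-DNA control. Efficiency is colonies ÷ (micrograms × fraction plated). The relative becomes my donor only if it beats unmethylated DNA.

If yields stay inadequate, I can remove recognition sites from the plasmid or build a donor by putting early stop codons in the yogurt strain's restriction endonuclease genes, preserving its methyltransferase and specificity genes. A knockout helps only if my plasmid carries that enzyme's sites, and no donor can rescue an incompatible replicon.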